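## Recovery mutations can break a LOV2 switch

Mutations chosen to speed or slow LOV2 recovery often make a light-controlled enzyme active in the dark. **Both fast and slow mutations do this.** In LiCre, a LOV2–Cre fusion, in yeast, the fast variants V416T and N425Q/I427V and the slow variants V416L and F494I/L496S all have pronounced dark activity. Q513L loses light activation, and T418S still switches, but less efficiently.

Be alert whenever you borrow a mutation from a table of recovery rates to retune a LOV2 fusion. If you build just one variant and assume its baseline is unchanged, you risk a tool that acts before you illuminate it, or never responds. With a recombinase, those early events are permanent.

One possible explanation is that the residues controlling recovery also stabilize the dark fold that restrains the Jα helix. Alternatively, ambient light during growth could account for some of the activity, especially in slow variants.

## Published recovery rates are not enzyme off-rates

T418S is listed as recovering over ten times faster in isolated LOV2, yet the enzyme's deactivation, inferred from recombination, is only about 1.5–2 times as fast. These figures come from different assays, so the gap cannot be pinned on fusion itself. A possible reason is that deactivation involves losing contacts between subunits as well as LOV2 recovery.

## Screen for leak, then vary the pulses

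Results differ between labs, and the behavior described here is established for one fusion in one host, so check it in your own system. Build several candidates and test each beside the parent, with and without your intended light pulses, at the same growth time and temperature. Report dark activity separately, and drop variants that leak or fail to respond.

For those that still switch, a workable way to tell faster deactivation from a weaker enzyme is to compare them with the parent at pulse periods of 10 and 60 seconds, with the light on for 10–50% of each period. A faster variant should lag under sparse light and catch up as the illuminated fraction rises. T418S falls behind with six seconds of light per minute, but performs like the parent at 50% illumination.

If you need a rate, fit the deactivation rate and maximum reaction rate separately for mutant and parent. For a recombinase, repeat the fit assuming that one to four subunits must be active, and compare the mutant-to-parent ratios.

## Choosing a variant

Adopt a variant only if its dark activity is low enough for your experiment and it gives the timing you need in your own fusion. If none passes, keep the parent and adjust the light schedule.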